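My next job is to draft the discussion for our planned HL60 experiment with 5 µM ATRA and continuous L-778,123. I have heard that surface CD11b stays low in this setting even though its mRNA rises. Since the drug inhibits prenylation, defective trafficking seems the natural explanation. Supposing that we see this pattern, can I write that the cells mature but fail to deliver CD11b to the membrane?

No, that claims too much. I can say plainly that continuous drug suppresses surface CD11b, burst and lobulation while granulocytic transcripts rise strongly. Defective trafficking is unproven, and maturation could really be pausing, reversibly, after transcription.

I will measure ITGAM, ITGB2 and JAML on Day 3 and include cells washed free of both compounds at 24 hours, beside an ATRA-only pulse. That lets surface markers and burst develop by Day 3, with nuclei still unlobulated. My draft will describe induction and recovery, and offer trafficking only as a possible cause.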